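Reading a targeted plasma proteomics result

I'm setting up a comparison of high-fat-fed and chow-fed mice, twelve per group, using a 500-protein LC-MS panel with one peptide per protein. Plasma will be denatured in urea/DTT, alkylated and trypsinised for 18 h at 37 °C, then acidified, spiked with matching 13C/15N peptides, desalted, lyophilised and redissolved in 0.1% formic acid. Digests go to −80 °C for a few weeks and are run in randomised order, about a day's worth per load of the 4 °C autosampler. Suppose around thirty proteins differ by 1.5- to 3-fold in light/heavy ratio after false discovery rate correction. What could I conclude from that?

The useful dividing line in your workflow is the addition of the heavy peptides. After that, losses during desalting, drying, freezing and autosampler storage should affect light and heavy forms alike, as should ion suppression. A few weeks at −80 °C and a day at 4 °C might weaken some signals, but should barely move their ratios, and randomisation guards against drift.

Digestion comes before the spike, so it isn't corrected. Eighteen hours at 37 °C in residual urea can carbamylate some peptides, and cleavage will be incomplete for others. This can bias absolute concentrations, but a shared proportional loss cancels between groups. To create your differences, recovery would have to be a third to two-thirds lower on one diet. Lipid-rich plasma might affect a few proteins, but with denaturation, the usual dilution of urea before trypsin and a long digest, I wouldn't expect it to generate thirty changes of that size.

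Using one peptide per protein also means that a modification, cleavage event or isoform change could look like a change in total abundance. It would need to involve a large share of that peptide, so this is a reason to confirm individual key hits with a second peptide or an immunoassay. It is an unlikely explanation for the set as a whole.

You could reasonably conclude that high-fat feeding changes the relative plasma abundance of about thirty of the measured proteins by roughly 1.5- to 3-fold, as estimated from their surrogate peptides, with a small expected share of false discoveries. Report them as fold changes against chow. The data wouldn't tell you whether production or clearance changed, or separate dietary fat from the resulting obesity and other differences between the diets, but the comparison is sound as planned.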